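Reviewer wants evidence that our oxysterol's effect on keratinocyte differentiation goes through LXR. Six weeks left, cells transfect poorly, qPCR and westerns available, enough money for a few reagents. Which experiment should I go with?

Go with an antagonist experiment, asking whether GSK2033 blocks your oxysterol's effect on differentiation. It needs no transfection and leaves time for three independent repeats.

Treat with vehicle, your oxysterol or 1 µM GW3965, each with and without GSK2033. GW3965 shows whether an unrelated LXR agonist reproduces the effect, and the antagonist-only wells reveal any change in baseline differentiation. Spend the first week testing GSK2033 at 0.3, 1 and 3 µM, and choose the lowest dose that blocks ABCA1 induction without harming the cells. Use the lowest oxysterol concentration that works reliably, since an excess may outcompete the blocker.

Add the antagonist an hour or two beforehand and refresh both compounds with each medium change. Measure ABCA1 and ABCG1 by qPCR at 24 hours, then your established differentiation markers, such as involucrin and transglutaminase 1, by qPCR and western at your usual endpoint. Keep calcium, solvent and starting density identical, because confluence alone drives differentiation. Use different donors if these are primary cells, and test the interaction between oxysterol and antagonist in a two-way ANOVA.

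If GW3965 mimics the oxysterol and GSK2033 blocks both, you have good pharmacological evidence for LXR dependence. GSK2033 does have off-target activity at other nuclear receptors, so confirm the key result with SR9243 if you can afford it. If ABCA1 induction disappears but differentiation persists, the effect is probably at least partly independent of LXR, and you should soften the claim.

Knockdown is the better choice if the reviewer explicitly asked for genetic evidence. Use lentiviral shRNA if your lab already has it running, or self-delivering siRNA if not. Target LXRβ (NR1H2), the predominant isoform in keratinocytes, with two independent reagents and a nontargeting control, adding LXRα knockdown if ABCA1 still responds. Verify by qPCR, since LXR antibodies can be unreliable. In that case, order this week and run the antagonist work while you wait.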